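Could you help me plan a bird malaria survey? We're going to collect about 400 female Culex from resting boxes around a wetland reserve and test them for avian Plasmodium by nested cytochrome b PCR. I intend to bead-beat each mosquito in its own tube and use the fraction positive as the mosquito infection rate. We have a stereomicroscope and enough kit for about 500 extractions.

Separate the abdomen from the head and thorax before grinding anything. Resting catches often contain fed females, and PCR can detect parasites that were simply taken in with bird blood. That can inflate apparent infection in blood-feeding insects, so find out whether it matters in yours.

1. Score every female as unfed, blood-fed or gravid, and divide her with a clean blade.
2. Extract the head and thorax together, since a mosquito's salivary glands lie in the thorax.
3. Spend your spare extractions on matching abdomens from all three groups. I can't give you a clearance time for Culex with your nested assay.
4. If abdomen-only positives gather among fed females and front-end positives don't, try head and thorax as your survey tissue. If both follow feeding, try excluding fresh feeds as well.
5. If many females are positive only in the abdomen irrespective of feeding, examine fresh midguts for oocysts.

Present your result as the proportion with Plasmodium DNA in the named tissue, broken down by feeding state.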